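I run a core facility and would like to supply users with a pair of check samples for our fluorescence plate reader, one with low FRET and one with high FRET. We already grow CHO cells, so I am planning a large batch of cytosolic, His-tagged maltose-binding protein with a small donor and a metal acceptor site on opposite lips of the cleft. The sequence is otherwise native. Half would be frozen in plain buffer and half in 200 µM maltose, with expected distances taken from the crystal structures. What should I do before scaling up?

Make sure you can actually produce the low-FRET sample. When MBP with its native pocket is purified from mammalian cells, it may already be clamped around an endogenous ligand. Thorough washing, even with an ion exchange step, can fail to open it, although maltose itself dissociates readily. Your two tubes would then give the same high signal, and users would blame the reader.

This concern rests on limited evidence from HEK293T cells, and nobody has established what the ligand is. CHO cells need their own check, so run this pilot.

1. Prepare your current design alongside a W340A version, whose weakened pocket should let you recover open protein. For each, also make a pair behind the hinge and controls with no acceptor site.
2. Titrate maltose from zero to beyond 10 mM. The mutant's Kd is around 280 µM, over a hundred times the native value.
3. At each point, calculate E = 1 − (F_with/F_without)/(C_with/C_without). Here F and C are donor signals from the sample and control, with and without acceptor.
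4. Look for efficiency rising across the cleft and falling behind the hinge, with plateaus near the structural predictions. Flat, closed-like readings from both pairs point to an occupied pocket.
5. Scale up the mutant if the native version fails. If the native version switches fully, you can keep it.
6. For the mutant, put 10 mM maltose in the closed sample. The bound fraction, [L]/(Kd + [L]), would be only about 42% at your proposed 200 µM, versus 97% at 10 mM.
7. Calculate the distances for your data sheet by averaging 1/[1 + (r/R₀)⁶] over a Gaussian and adjusting its mean to match E. State that the 8 Å full width at half maximum is assumed, and show the effect of using 6–9 Å.

Should users require the native pocket, try bacterial expression or unfolding and refolding, then repeat the pilot before labeling anything open.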